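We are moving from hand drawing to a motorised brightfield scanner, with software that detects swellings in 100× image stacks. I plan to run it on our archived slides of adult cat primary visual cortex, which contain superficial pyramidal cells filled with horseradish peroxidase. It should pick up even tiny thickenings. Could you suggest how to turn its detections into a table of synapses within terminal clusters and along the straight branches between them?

Only about half the swellings on those straight branches form synapses, whereas almost all cluster boutons do. The surplus consists of vesicle-free bulges containing mitochondria, and your scanner, like the eye, cannot resolve which swellings have synapses. Have the software tag each detection by compartment, retaining the tiny ones. Weight straight-branch detections from 0.4 to 1, turning to serial electron microscopy only for a conclusion that changes across those weights. Build the table with one synapse per cluster detection and both lower and upper estimates for the straight branches.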